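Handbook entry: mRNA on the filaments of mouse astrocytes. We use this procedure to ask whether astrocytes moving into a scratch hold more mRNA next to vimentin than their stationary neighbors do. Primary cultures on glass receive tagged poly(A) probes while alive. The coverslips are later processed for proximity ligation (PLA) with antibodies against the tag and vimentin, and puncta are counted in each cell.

RNA protocols usually call for paraformaldehyde (PFA), which can undercount vimentin contacts even in cytoskeletal buffer.

1. Allow 15 minutes in medium after probe delivery. With hybridization finished, the protein dictates fixation.
2. Apply methanol for 10 minutes, then acetone for 2, conventionally at −20 °C. Expect more PLA signal without noticeable probe loss.
3. Run PFA coverslips alongside, because the evidence is narrow and astrocytes may differ.
4. Judge by puncta per probe volume, checking that probe is retained and untagged controls stay nearly blank. Ordinary staining can look identical under both fixatives.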